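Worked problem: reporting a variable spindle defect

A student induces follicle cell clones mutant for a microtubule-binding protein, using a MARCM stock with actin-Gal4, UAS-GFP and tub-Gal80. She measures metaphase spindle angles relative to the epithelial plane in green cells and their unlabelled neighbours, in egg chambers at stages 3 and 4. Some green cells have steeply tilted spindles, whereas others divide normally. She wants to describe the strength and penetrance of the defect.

The chambers are all at stages 3 and 4, and that determines how the label can be read. With this combination of transgenes, GFP has been seen in non-mutant follicle cells from stage 6 onward, probably because Gal4 activity exceeds what Gal80 can block. In older chambers, such cells can dilute a phenotype. The student's material lies before that window, so she can take green cells as mutant in the ordinary way. Her clones are also identified by gaining GFP, so patches that lose fluorescence through dissection damage would not be counted as clones.

She should plot the full distribution of angles for green and unlabelled cells, apply one definition of misorientation to both, and report each affected proportion with a confidence interval. The statistical comparison should allow for cells sharing a chamber and a female.

No leakage correction or second marking system is called for. The normally oriented mutant spindles belong in the result, and she can consider biological explanations, including persistence of protein, a partial requirement, or randomly oriented spindles that happen to lie in the plane.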